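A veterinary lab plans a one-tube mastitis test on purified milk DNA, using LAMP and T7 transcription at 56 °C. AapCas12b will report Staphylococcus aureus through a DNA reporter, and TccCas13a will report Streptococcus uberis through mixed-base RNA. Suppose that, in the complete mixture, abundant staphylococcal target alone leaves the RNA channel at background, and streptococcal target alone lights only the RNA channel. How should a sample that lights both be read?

What would be wrong with dismissing the second signal as an artefact?

It would discard a valid finding. Activated AapCas12b can cut mixed-base RNA, but this creates false positives in only some labs, so each mixture is judged by its single-target controls.

Which fact settles this case?

Even abundant staphylococcal target leaves the RNA channel dark, and the streptococcal target also keeps to its own channel.

What should the lab do?

It should keep both enzymes and their reporters, read the channels independently, and report both organisms.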